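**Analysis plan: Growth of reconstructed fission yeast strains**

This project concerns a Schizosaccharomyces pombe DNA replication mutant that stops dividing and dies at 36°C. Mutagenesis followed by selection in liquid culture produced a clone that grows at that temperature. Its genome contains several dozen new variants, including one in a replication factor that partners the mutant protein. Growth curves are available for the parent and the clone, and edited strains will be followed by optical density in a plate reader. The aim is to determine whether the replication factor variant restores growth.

A conventional analysis would compare the reconstructed strain with its parent at 36°C only, which could miss real suppression. The selected clone may depend on several variants to sustain division. One of them alone could repair part of the defect and still produce a flat curve. Our primary comparison will therefore be made where the parent just begins to grow.

**Temperatures.** We will first run the parent at 36°C, 35.5°C, 35°C and onward until sustained growth appears. That boundary and all half-degree steps up to 36°C will be fixed before edited strains are measured. How often background variants matter is unknown, and no standard reduction can replace this pilot.

**Strains.** Every run will contain the parent, the selected clone, two independent reconstructions, the clone with the variant reverted, wild type, and wild type carrying the variant.

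**Measurement.** We will check temperature in the wells and randomize positions, since a small gradient could resemble a strain difference. Starting density, growth phase and time at temperature will be constant.

**Calculation.** For each culture, population doublings will be calculated as log2(final density/initial density), using blank-corrected readings in the linear range before saturation. Strains will be compared within temperatures, and all temperatures will be reported. Because arrested cells can elongate and raise optical density, microscopy and colony counts will verify rescue. If the variant itself lowers viability, double-mutant viability will be compared with the product of the single-mutant values.

**Decisions.** Improvement restricted to temperatures below 36°C will count as partial suppression. A remaining advantage for the selected clone will suggest additional contributors. Loss of growth on reversion will establish that the clone needs the variant. We will reject it only if reversion is without effect and reconstruction gives no benefit even at the boundary. If reconstructions equal the clone at 36°C, that result alone will establish causality.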